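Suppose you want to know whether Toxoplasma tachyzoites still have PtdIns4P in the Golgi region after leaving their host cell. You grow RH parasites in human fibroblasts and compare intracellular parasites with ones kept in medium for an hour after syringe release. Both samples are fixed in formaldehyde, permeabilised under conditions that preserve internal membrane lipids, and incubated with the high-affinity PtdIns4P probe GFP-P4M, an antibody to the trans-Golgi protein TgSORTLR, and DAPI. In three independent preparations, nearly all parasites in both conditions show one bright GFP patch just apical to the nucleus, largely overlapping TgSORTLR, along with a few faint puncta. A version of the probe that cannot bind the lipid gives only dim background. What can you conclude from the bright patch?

A single patch just apical to the nucleus is where the tachyzoite Golgi should be, and the overlap with TgSORTLR supports that assignment. It appears in nearly all parasites, in both conditions and in three preparations. The natural reading is that Golgi-region PtdIns4P is still there after release.

For that to be mistaken, the likeliest explanation would be that something other than the lipid holds the probe there, such as a sticky surface on densely packed, fixed membranes. But the binding-defective version should stick to that too, and it gives only dim background. The same control argues against autofluorescence or bleed-through from the antibody channel. Binding to another lipid is conceivable, though P4M's selectivity makes that a poor explanation for the dominant signal.

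The probe's high affinity might worry you if it were expressed in living parasites, where it could shield PtdIns4P from turnover and preserve the very pool you were asking about. Here it arrives after fixation, so it cannot have influenced the hour outside the host. Formaldehyde does not immobilise lipids well, but your permeabilisation preserves internal membranes, and redistribution is unlikely to build the same focus beside the same marker so consistently. Host Golgi cannot reasonably account for a patch inside each freed parasite either.

What remains is a matter of scope. A bright patch in both samples does not establish equal amounts, and fixed images cannot tell you whether the original molecules persist or are continually replaced. Light microscopy also cannot confidently separate the trans-Golgi from closely adjoining compartments. None of this affects a question about presence in that region, and neither do the faint puncta.

I would conclude that tachyzoites still have PtdIns4P in the Golgi region, at or near the TgSORTLR compartment, one hour after syringe release, as they do inside the host. I am confident in that reading, and you need no further control to state it.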